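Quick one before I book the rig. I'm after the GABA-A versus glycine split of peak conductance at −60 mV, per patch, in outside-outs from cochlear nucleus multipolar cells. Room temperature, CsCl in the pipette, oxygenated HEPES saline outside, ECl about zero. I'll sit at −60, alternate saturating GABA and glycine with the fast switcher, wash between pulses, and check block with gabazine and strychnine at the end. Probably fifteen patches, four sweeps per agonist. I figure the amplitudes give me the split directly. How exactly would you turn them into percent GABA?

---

Do both currents see the same driving force? Both receptors pass chloride, and it reverses near zero. Their bicarbonate permeabilities differ, but HEPES saline makes that negligible. So each conductance is its peak current divided by about 60 mV. That factor cancels in the ratio.

Could voltage error spoil this? A 300 pA patch current through 10 megohms loses 3 mV. That is five percent of the driving force, and it shifts the split much less. Chloride depletion should also be small, because the pipette is a huge reservoir behind a tiny membrane.

Will desensitization clip the peaks? A fast switcher usually exchanges solution at a patch within about a millisecond. Desensitization at room temperature generally takes several milliseconds or more. I expect little loss. Alternating the agonists spreads rundown nearly evenly, and washing between pulses limits interaction between the responses.

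Could one agonist open the other's receptors? GABA can weakly activate some glycine receptors, but I expect a small contribution. Your gabazine and strychnine checks address that. Do different channel conductances or open probabilities matter? They would for counting receptors. You want peak conductance, which rightly includes both.

So I am confident the amplitudes give the split you want. Subtract the baseline before each pulse. Average the four sweeps for each agonist, aligned to application, and take the magnitude of each averaged peak. Percent GABA is then 100 × GABA peak / (GABA peak + glycine peak). For example, 120 pA with GABA and 280 pA with glycine correspond to 2.0 and 4.7 nS, or 30 percent GABA.

Calculate that separately for each patch. Then report the fifteen values with their mean and spread, so large patches don't dominate. Call it the GABA-A share of summed peak conductance at −60 mV under saturating agonist. Go ahead and book the rig.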